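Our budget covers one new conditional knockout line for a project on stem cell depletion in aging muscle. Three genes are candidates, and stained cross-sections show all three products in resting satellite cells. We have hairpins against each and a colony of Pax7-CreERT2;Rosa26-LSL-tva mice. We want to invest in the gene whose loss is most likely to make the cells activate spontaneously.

Observed activation combines background with the hairpin's effect. Injury inflates background, so choosing well requires undamaged muscle. RCAS, though partial to dividing cells, can label enough there through repeated dosing. Therefore, from the third day after tamoxifen, give each group three daily tail-vein injections of concentrated mCherry-hairpin virus. After three weeks, scrambled-labeled single cells should remain over 95% Pax7+ and under 5% MyoD+. Awakened cells express MyoD or fuse, so favor the gene whose knockdown raises both MyoD positivity and labeled fibers per labeled single cell. Reproducibility varies between labs, so confirm adequate labeling before committing.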